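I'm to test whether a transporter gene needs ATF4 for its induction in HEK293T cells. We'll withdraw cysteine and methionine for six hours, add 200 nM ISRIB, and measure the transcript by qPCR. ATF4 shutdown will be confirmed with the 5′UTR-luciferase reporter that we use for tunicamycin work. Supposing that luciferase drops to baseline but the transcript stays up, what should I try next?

Before hunting for another transcription factor, I should ask how I'd know that ATF4 was gone. My only evidence would be a stand-in whose credentials come from a different stress. A stand-in shares just some of its target's controls, so the two can separate when conditions change. If it also responds feebly, a leftover response can vanish into its noise.

Here the stand-in is luciferase, which starvation induces weakly and which misses ATF4's own transcription and turnover. Those are plausible reasons for a mismatch, though neither is proven. The known error runs toward too much apparent inhibition, so I could call the gene ATF4-independent while surviving ATF4 was driving it.

In these cells, without cysteine and methionine, ISRIB can abolish reporter induction and only partly lower the protein, even though it blocks both after tunicamycin. My next experiment is therefore an ATF4 blot. I'll run fed, starved and tunicamycin-treated cells, each with and without ISRIB, taking protein, luciferase and RNA together at six hours. A full tunicamycin block will show that the compound works. If a band persists above the fed level under starvation, I'll titrate ISRIB to see whether inhibition plateaus, and leave the gene's dependence open until I can remove that ATF4.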